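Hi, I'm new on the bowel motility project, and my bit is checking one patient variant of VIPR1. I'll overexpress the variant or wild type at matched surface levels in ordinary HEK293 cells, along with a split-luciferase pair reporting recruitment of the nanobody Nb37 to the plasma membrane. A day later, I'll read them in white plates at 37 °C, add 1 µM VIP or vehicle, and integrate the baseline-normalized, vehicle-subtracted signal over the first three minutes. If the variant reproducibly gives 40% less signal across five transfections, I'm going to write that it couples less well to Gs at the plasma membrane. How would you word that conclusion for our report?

What if the variant coupled normally to Gs but poorly to another G protein? Receptors often use more than one family, and VIPR1 can also activate Gq/11, which ordinary HEK293 cells contain. Matched surface levels, vehicle wells and five transfections would not distinguish those defects. The conclusion rests entirely on Nb37 responding to Gs alone.

Its usual description as a Gs sensor suggests that it should. Limited experimental evidence indicates otherwise, as no principle predicts it: some of the plasma membrane Nb37 response to VIPR1 depends on Gq/11. That portion tends to be rapid and transient, so it can weigh heavily in a three-minute integral. Whether it explains any of your 40% has to be measured by blocking it.

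Write: "At matched surface expression, the variant gave 40% less VIP-evoked Nb37 recruitment to the plasma membrane, which could reflect reduced Gs coupling, reduced Gq/11 coupling or both." Attributing this to Gs risks naming the wrong defect. Make that claim only if the difference remains after 30 minutes in 1 µM YM-254890, keeping this Gq/11 inhibitor present throughout the read.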